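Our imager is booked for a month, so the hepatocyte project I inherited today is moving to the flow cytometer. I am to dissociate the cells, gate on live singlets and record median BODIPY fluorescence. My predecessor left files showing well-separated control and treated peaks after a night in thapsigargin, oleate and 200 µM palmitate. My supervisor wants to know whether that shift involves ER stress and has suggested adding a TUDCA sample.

One extra tube could mislead me. Whatever the detector, palmitate loading that maximizes the shift can conceal chaperone rescue entirely. I'll culture cells at 0, 50, 100 and 200 µM palmitate, all with 25 µM oleate. Each needs background-subtracted medians for fat alone (F), fat plus thapsigargin (S), and that combination following 500 µM TUDCA (R). Thapsigargin's contribution is (S − F)/S, and its reversal is (S − R)/(S − F). I don't know our cells' threshold, so I'll confirm reversal at the smallest load that cleanly resolves S from F.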